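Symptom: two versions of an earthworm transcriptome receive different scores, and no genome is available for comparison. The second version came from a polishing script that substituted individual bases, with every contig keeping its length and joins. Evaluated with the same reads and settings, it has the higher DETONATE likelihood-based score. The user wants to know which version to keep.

Dismissing this gain as bloat would be a mistake. RSEM-EVAL can mislead when candidates differ in completeness, duplication or joins, because it forgives redundant and misassembled sequence. TransRate may then rank them differently, although labs' experiences vary, so check such candidates with both.

These versions have the same contigs, lengths and joins. Only individual bases changed, so there is no trade-off between recovery and redundancy to settle. The higher score means that the bases fit the reads better. Keep the polished version and continue as usual.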